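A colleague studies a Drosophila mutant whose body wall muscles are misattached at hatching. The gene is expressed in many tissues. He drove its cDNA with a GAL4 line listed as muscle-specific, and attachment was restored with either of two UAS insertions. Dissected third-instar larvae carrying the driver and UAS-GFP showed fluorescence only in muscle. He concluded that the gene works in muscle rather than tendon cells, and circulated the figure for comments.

The driver was checked days after the attachments formed. A line that is restricted to muscle in older larvae may also be active in embryonic tendon cells, which could then supply the rescue. Both UAS insertions depend on that same driver, so their agreement does not help.

He should image the reporter in whole embryos, before and throughout attachment. If other cells are labeled, he should repeat the rescue with a driver verified over that period, or deplete the protein specifically in muscle and confirm that neighbors retain it. He should also check onset, since a late driver can fail even in the correct tissue.

The same concern applies in C. elegans, where the supposedly excretory promoters pgp-12 and glt-3 label other embryonic tissues and T28H11.8 offers a cleaner alternative. Depletion needs a tag-only, no-driver control too. In worms, native ZIF-1 removes ZF1-tagged proteins from early somatic cells, so proteins needed then require the zif-1(gk117) background.

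His driver may prove clean. Meanwhile, he should write "consistent with action in muscle."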